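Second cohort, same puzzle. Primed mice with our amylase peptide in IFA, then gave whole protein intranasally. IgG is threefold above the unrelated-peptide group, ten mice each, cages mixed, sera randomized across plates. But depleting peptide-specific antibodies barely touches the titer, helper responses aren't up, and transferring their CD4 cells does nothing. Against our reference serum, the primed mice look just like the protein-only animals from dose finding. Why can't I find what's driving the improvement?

There probably is no improvement. Your primed mice match protein-only animals, and three mechanistic tests are negative, which suggests the unrelated peptide is lowering the response. The dose-finding comparison is historical, so confirm it directly.

1. Rerun saved sera from both groups alongside the dose-finding sera. Test final bleeds for IgG against the control peptide, which would show it isn't inert.
2. Review the control's purity, solvent and those animals' weights. Check for homology to amylase, particularly shared MHC class II epitopes, since peptide in IFA can induce tolerance. Even without homology, a peptide can suppress, for reasons that are unclear.
3. Repeat with protein alone, IFA plus vehicle, amylase peptide, the current control and a second unrelated peptide, giving everyone identical intranasal protein. Compare log titers by ANOVA with Tukey intervals, and claim enhancement only if your peptide also beats IFA plus vehicle.

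If only the current control is low, report the suppression and replace it, or test a fresh synthesis to separate sequence from contamination. If all IFA controls are low, your peptide may be offsetting an IFA effect. Pause the mechanism experiments until then.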